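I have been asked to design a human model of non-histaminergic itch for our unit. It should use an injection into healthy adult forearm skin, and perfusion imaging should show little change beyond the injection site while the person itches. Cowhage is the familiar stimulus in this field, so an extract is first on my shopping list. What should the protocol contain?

I should inject β-alanine or BAM8-22 and reserve cowhage for spicules. On spicules it dilates vessels over roughly 1 cm², but injected extract flares over about ten times that area and hurts more often. Injected chloroquine flares widely too.

Widespread flare depends on mechano-insensitive C-fibres, and my leading explanation is that injected cowhage recruits some of them. The needle might reach deeper endings, or it might simply distribute more material among more endings, and I have no reason to favour either. I therefore cannot assume that a shallower injection would rescue the extract.

These steps give me a workable protocol.

1. I will prepare β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL in sterile synthetic interstitial fluid at pH 7.4.

2. I will mark separate volar forearm sites, including one for vehicle to show the effect of injection alone and one for histamine to confirm that flare is detectable.

3. At each site I will take a baseline laser Doppler scan of a 4.5 × 4.8 cm field from 30 cm.

4. I will inject 50 µL intracutaneously, leaving 10 minutes between sites, and rescan at 1.5 and 3.5 minutes.

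5. Volunteers will rate itch and pain separately from 0 to 10, every 10 seconds for 6 minutes.

6. I will inspect every trial, taking about 1 cm² of raised perfusion as my initial boundary for widespread flare. Local responses can slightly exceed that, and BAM8-22 can cause a small erythema.

I expect mild itch in about four fifths of volunteers and mild pain in about two thirds, so the consent form must mention both. If the unit needs flare excluded beyond 3.5 minutes, I will add a later scan. Other doses, mixtures, sites, ages or diseased skin will get a small pilot first. The extract comes off my list, and I will order β-alanine and BAM8-22.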